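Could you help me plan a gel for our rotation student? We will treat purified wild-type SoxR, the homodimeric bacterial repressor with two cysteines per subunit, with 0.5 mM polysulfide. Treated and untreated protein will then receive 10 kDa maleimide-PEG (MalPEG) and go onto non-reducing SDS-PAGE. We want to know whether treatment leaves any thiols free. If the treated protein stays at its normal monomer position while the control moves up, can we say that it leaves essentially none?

Yes, that reading is right for your protein.

The case that calls for more care is a SoxR variant with only one cysteine. After polysulfide, such a variant runs partly or wholly as a dimer, yet MalPEG turns the pattern into a PEGylated monomer, so the labeled lanes conceal the dimer band. Your protein has both cysteines. Polysulfide joins them in a sulfur bridge within the subunit, and that form runs as a monomer and resists labeling.

Use 22 µM protein in 100 mM Tris-HCl, pH 8.0, with 150 mM NaCl. Give it 15 minutes at 30 °C with polysulfide, then another 15 minutes with 5 mM MalPEG, and load it unboiled. The shift in the untreated control shows that the reagent works and the thiols were available at the start. A routine lane without MalPEG marks the monomer position.

Go ahead as planned, and read an unshifted monomer in the treated lane as protein with essentially no free thiols and no crosslink between subunits.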